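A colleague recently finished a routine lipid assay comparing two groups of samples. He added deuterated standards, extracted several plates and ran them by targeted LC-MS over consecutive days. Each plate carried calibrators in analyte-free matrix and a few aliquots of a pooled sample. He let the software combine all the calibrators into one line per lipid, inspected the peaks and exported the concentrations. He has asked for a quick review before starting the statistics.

The combined line needs revisiting. It assumes a constant slope, yet analyte-to-standard ratios can change during a long run, especially for sphingolipids, even when the standard is the exact labelled analogue. Wherever the actual slope was 10% above the combined one, his results are about 10% high.

Fortunately, he already has a series on every plate. He should refit each as R = a + bC, where R is area ratio and C is concentration, weighting by 1/C. For discovery purposes, he can keep curves with r² above 0.99 and at least six standards within 25% of nominal. Most importantly, he should recalculate every injection as C = (R − a)/b from the retained curve closest in time on that instrument.

Whether his run drifted remains to be seen. Plotting slopes and pooled-sample results chronologically for each class will show this, as will comparing the pool's coefficient of variation before and after recalculation. It should end within 25%, with neither trend nor steps. He should also confirm that groups were randomised, since otherwise drift could masquerade as biology.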